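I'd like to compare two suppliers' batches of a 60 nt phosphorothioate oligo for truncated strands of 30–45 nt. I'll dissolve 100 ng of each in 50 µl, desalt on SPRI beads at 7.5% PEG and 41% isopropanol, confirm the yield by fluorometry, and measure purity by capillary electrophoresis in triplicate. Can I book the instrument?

Your claim concerns the whole batch, but you will examine only the portion that stays attached to something. When a minority lets go more easily than the bulk, it can disappear while the yield looks healthy. Cultured pieces of mouse intestine, for instance, shed their tiny projections into the medium. The remaining tissue gives plenty of RNA, yet may lack the entire response being sought.

Your truncated strands could be that minority. With ordinary single-stranded DNA, your recipe recovers roughly 80% at 58 nt, a tenth at 37 nt and very little at 30 nt. Both suppliers could therefore look better than they are. The modified backbone may shift those figures, so this remains a suspicion until you calibrate.

Start much higher, because even half recovery of an unmodified 30-mer takes about 53% isopropanol. For 54.5%, add 234 µl of beads (20% PEG, 2.5 M NaCl) and 341 µl of isopropanol. Test phosphorothioate standards of 30, 37, 45 and 60 nt individually, comparing input with eluate, and then run a known mixture before and after cleanup. Book the supplier comparison once you can correct each size for its own recovery.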